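A microbiologist might expect gentle perfusion to leave bacteria undisturbed. Yet it can detach the membrane bulges that form under antibiotics. These stop growing and persist, which probably helps explain longer lifetimes under flow, and a perfused treatment may get the credit.

In skin testing, microneedles beneath a loose weight can rise out of place under a liquid reservoir, so the drug appears unable to penetrate. In both cases, liquid undoes an attachment that the analysis takes for granted.

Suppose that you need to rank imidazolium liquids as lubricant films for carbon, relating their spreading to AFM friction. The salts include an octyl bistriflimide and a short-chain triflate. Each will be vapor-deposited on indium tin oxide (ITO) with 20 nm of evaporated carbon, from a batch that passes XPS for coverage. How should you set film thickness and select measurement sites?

This job also takes an attachment on trust after adding liquid. If it fails, readings continue, but from a different surface. The carbon is the counterpart of the bulge or needle array. Where it leaves the ITO, spreading will probably look more like that on oxide, and the ranking may reflect coating damage.

Unlike needles, the film cannot be clamped, so restrict its exposure. Ionic liquids displace this carbon by about 200 monolayers, and the triflate by 100. Passing XPS beforehand does not establish that it survives.

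1. Deposit 25, 50, 100, 150 and 200 monolayers of each liquid, including bare ITO controls.
2. Inspect by SEM at 20,000–100,000× for ITO grains and retracted carbon, including inside pinholes in continuous films.
3. Check doubtful sites by AFM for steps near 20 nm, and exclude damage and coating edges.
4. Compare spreading and friction at one dose below every liquid's damage threshold, then confirm that the rubbed carbon remains intact.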